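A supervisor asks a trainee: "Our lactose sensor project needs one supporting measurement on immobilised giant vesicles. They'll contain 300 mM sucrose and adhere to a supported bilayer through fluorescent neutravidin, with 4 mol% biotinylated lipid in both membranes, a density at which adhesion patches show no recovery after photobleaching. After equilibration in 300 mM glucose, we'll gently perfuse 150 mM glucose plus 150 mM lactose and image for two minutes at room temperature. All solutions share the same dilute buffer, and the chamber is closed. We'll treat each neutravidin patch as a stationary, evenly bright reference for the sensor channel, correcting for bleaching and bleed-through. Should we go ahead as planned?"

We know the neutravidin doesn't diffuse in a resting patch, but that doesn't guarantee the patch will stay even during a solution change. If water is driven into the cleft between the membranes, it can open blisters and displace or break bonds. So we need to ask where water will go.

Across the free membrane, we have 300 mM sugar on each side before and after perfusion, with the same buffer. Non-ideality leaves differences of only a few per cent, and these sugars barely cross a bilayer in two minutes. We therefore expect no substantial osmotic shock.

The cleft needs its own accounting, because it starts with 300 mM glucose and exchanges with the bath through a crowded protein layer. If both sugars pass quickly, it stays balanced, and if neither passes, it also stays balanced. If the layer discriminates by size, glucose leaves faster than the larger lactose enters. The cleft then becomes temporarily more dilute than the vesicle interior and loses water, pressing the membranes against the neutravidin that already spaces them. Blistering would need solute to accumulate there, as it might if we replaced lactose with glucose. Our exchange runs the other way, and a dense, immobile protein layer has little room to compress or rearrange.

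Could the vesicles lift or move? Their sucrose remains denser than the new mixture, the patches are strongly anchored, and the flow is gentle. The closed chamber prevents evaporation from concentrating the bath. Optically, the refractive index changes by only a few thousandths, which should matter little at the coverslip, and we already correct for bleaching and bleed-through. Neutravidin also has no lactose-binding function that would make it respond to the analyte.

We have little reason to expect this exchange to disturb the reference patches, so we should go ahead as planned.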